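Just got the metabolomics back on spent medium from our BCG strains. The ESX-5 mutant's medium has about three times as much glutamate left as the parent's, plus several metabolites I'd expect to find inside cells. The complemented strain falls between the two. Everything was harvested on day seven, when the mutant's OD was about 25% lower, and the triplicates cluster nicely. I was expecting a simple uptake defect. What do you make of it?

My best bet is that the mutant grew less and also leaks or lyses a little. An uptake defect is still possible, but wouldn't by itself explain the intracellular metabolites. I'd consider the causes in this order:

1. Lower biomass could explain all the glutamate difference. If the parent used 90% and the mutant used a quarter less, you'd have 10% and about 32% left, which is threefold. Check your values against uninoculated medium, then compare consumption relative to the area under each growth curve.

2. Leakage or lysis best explains the other metabolites. ESX-5 core genes are normally essential unless the outer membrane is leaky, so isolating a mutant can select for unrelated envelope defects. Blot the filtrate for GroEL2, with a lysate dilution series for scale. More GroEL2 suggests lysis, while phosphorylated intermediates and nucleotides without it suggest leakage. Harvesting can cause both, so spin gently and filter promptly through 0.22 µm.

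3. Uptake or metabolism may really have changed. Give washed, mid-log cells at matched density carbon-13 glutamate, and measure intracellular label over roughly 1 to 30 minutes. Slower initial entry points to transport, while normal entry with poor downstream labeling points to metabolism.

Start with the glutamate calculation and the blot, since you may already have the material. Then grow three independent cultures per strain, sampling on days 0, 2, 4 and 7 and at a matched OD of about 0.6. Include a cell-free flask, keep the Tween and medium batch identical, and check CFU or pellet protein because clumping distorts OD. If labeling isn't practical, an enzymatic glutamate assay on this time course will give you consumption rates.

The intermediate complement could reflect imperfect expression or a background defect, so check its growth and PE_PGRS secretion. Tight triplicates show consistency, but can't separate these explanations. Before building on the result, compare permeability in all three strains using discs with 200 µg ampicillin and 25 µg clavulanic acid, in triplicate. These are M. marinum doses, so check them in BCG against a known leaky strain. If mutant and complement are both hypersensitive despite restored secretion, suspect the background and credit ESX-5 only with what complementation reverses. PDIM loss is a common cause, detectable by TLC, but strains with normal PDIM can still be leaky.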